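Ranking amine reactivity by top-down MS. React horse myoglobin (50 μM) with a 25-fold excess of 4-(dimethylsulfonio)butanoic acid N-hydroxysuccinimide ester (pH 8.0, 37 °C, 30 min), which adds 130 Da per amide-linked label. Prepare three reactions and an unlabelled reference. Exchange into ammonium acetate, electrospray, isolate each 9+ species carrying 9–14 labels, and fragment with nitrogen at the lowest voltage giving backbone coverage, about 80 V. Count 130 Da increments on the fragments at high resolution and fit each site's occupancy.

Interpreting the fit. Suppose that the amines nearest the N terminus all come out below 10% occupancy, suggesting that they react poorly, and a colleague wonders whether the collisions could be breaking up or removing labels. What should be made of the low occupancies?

The fit assumes that every label still weighs 130 Da after the backbone has broken. The amide joining the label to the protein is robust, but the other end carries a dimethylsulfonium group, which is an excellent leaving group. On collisional heating, the label's own amide carbonyl can attack the carbon next to sulfur, closing a five-membered ring and expelling neutral dimethyl sulfide. This removes 62 Da and leaves a 68 Da remnant on the amine.

For this to be negligible, backbone cleavage would have to be much easier than sulfide loss, and here the reverse is expected. In a 9+ ion with 9–14 sulfonium groups, fixed charges can account for all the net charge, leaving few mobile protons to promote backbone cleavage. Even the lowest voltage that gives coverage will therefore already have broken many of the labels. Isolating an intact precursor does not help, because the loss happens afterwards, and all three reactions will share the same bias.

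A search for 130 Da increments will miss fragments carrying remnants or assign them too few labels. Short N-terminal fragments that were never labelled will still be found at their expected masses, so even a heavily modified site can appear nearly empty.

Check the existing spectra for a ladder of 62 Da losses from the precursor, spaced about 6.9 m/z apart at 9+. Then refit, counting both 130.05 and 68.03 Da additions as one label each, and check that the occupancies sum to the number of labels on the isolated precursor. If the mixed series cannot be assigned, digest the protein and locate the labels on peptides.

The colleague is right: the low occupancies may largely reflect label breakdown, and they cannot be taken as evidence of poor reactivity unless they survive reanalysis.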